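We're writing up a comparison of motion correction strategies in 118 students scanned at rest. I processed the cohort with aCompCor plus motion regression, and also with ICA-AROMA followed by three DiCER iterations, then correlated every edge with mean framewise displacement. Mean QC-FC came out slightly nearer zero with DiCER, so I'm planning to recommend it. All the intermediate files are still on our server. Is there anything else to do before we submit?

Yes, repeat everything from the ICA onward about ten times with different seeds, confirming that the decompositions change and refitting tissue and DiCER regressors each time. ICA's random initialization alters what is removed, DiCER amplifies this, and 118 participants won't average it out. Mean QC-FC can vary by roughly 0.1, which could erase your slight lead. Score each repetition separately, then report the mean and range of both signed mean and median absolute QC-FC. If the deterministic aCompCor result falls within that range, tell readers that the ranking depends on the run.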